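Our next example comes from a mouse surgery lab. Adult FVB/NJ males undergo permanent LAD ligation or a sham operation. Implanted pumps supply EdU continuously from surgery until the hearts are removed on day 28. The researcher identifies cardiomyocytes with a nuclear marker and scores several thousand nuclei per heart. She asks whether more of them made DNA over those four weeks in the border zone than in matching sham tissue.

Could she have missed the response? That happens when you give short pulses in week one, because myocytes in these mice peak near days 12–15, and early pulses catch perhaps a tenth as much or less. But her pumps ran for all four weeks, so label was present whenever the peak came. She can go ahead with the ordinary analysis. Divide labeled myocyte nuclei by all myocyte nuclei scored in that region, obtain one value per mouse, and compare the groups. That gives her cumulative DNA synthesis, just as she wanted.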